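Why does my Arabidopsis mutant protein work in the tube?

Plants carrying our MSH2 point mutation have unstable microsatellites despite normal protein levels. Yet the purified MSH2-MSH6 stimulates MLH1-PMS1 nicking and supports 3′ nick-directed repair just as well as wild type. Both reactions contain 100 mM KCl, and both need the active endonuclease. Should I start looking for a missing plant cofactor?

Try more salt first. Your conditions may let a poor activator look normal while still relying entirely on the endonuclease. Repeat both assays with mutant and wild type at matched totals of 100 and 140 mM KCl, including what the protein stocks contribute. That upper figure rests on sparse yeast evidence, so back off if your wild type suffers. Do three repeats, subtract background, and divide mutant by wild type at each concentration. If the mutant falls behind as salt increases, you have found a defect without invoking another factor. If it keeps pace, the plant phenotype still stands.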